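Acid hydrolysis is meant to reveal which sugars a cellulose powder contains. An hour of swelling in acid suits fine powders, but some coarse grades stay partly undissolved, probably because acid soaks in slowly. Their glucose is underreported unless they are milled and swollen for longer.

Gene delivery vectors are meant to label receptive neurons, but leave some unmarked in established cultures. A coat of hyaluronan probably keeps the particles away, and a mild dose of an enzyme that digests it improves coverage.

Both methods fall short on enclosed targets, and improve when the enclosure is loosened.

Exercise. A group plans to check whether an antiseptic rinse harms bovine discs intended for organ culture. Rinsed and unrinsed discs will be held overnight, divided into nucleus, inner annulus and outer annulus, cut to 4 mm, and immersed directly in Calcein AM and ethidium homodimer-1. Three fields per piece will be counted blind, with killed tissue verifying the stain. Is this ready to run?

Solution. These targets are also embedded, so the tally may reflect access as much as abundance. Outer annulus matrix matches the packed cellulose and the neuronal coat, and calcein matches the acid and the vector. If living cells go unseen, both groups will look dead at the rim, concealing any harm just where the rinse acts.

Two changes are needed. Cutting small does not stop calcein from missing live outer annulus cells, probably through limited penetration, while ethidium keeps working. Add a pretreatment with Collagenase P (1 mg/mL, 1 hour, 37°C), which takes the reading for healthy tissue from roughly 3% to roughly 90%. Then, because killed tissue shows only that dead cells stain, add a freshly dissected control for each region. If any falls below about 85%, troubleshoot penetration before scoring the rinse.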